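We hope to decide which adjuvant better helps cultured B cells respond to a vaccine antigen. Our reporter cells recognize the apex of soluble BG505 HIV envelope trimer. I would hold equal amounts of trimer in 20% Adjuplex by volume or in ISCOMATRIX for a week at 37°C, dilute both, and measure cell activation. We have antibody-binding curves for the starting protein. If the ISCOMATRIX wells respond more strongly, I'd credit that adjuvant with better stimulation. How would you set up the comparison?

First equalize the antigen your cells can recognize. At 37°C, BG505 loses all detectable apex and receptor-site binding within three days in Adjuplex, whereas about half its binding survives a week in ISCOMATRIX. Equal protein inputs would therefore give unequal apex doses. Saline controls won't reveal this, because BG505 lasts the week there.

Use cross-linked trimer, which stays stable for a week in both adjuvants. Expose 0.5 mg/mL protein to 5 mM glutaraldehyde for five minutes at room temperature, then quench with 50 mM glycine, pH 7.5. Remove open forms on an F105 antibody column and finish with size exclusion. The treatment can lower apex binding, so confirm that your cells still respond.

Warm treated and untreated protein in saline and both adjuvants. After mixing and on days 1, 3 and 7, run native gels and biolayer interferometry with PGT145 for the apex, VRC01 for the receptor site and F105 for open forms. Express the first two as percentages of each preparation's adjuvant-free starting response, within the linear range.

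Rank the adjuvants using preparations with intact trimer bands and comparable apex binding.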